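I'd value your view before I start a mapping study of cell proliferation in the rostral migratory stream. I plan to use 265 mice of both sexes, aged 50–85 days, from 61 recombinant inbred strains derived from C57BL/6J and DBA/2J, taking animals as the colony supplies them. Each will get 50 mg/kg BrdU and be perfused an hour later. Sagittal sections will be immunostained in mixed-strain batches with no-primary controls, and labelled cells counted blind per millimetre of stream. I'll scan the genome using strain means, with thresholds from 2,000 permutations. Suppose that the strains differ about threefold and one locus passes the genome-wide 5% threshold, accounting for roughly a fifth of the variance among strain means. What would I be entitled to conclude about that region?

A one-hour BrdU pulse labels cells in S phase before they can migrate far, so you are measuring local proliferation. Each recombinant inbred strain is a fixed mosaic of the two parental genomes, and the scan asks whether strains sharing an allele also share higher counts.

I do wonder about the age range, since neurogenesis declines as mice get older. But these are all young adults, and the change over five weeks should be modest beside a threefold strain difference. With about four mice per strain, some means will be nudged by age, especially if they come from one litter. To manufacture a locus, though, age would have to line up with genotype at that position across 61 strains. Colony supply gives no reason for that, and chance alignments are what your permutation threshold allows for. Age should mainly add a little noise, so it wouldn't change my reading.

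You would be entitled to report a significant quantitative trait locus: the region probably contains one or more variants between C57BL/6J and DBA/2J that influence the number of S-phase cells per millimetre of stream. Give its support interval and say which parental allele raises the count. The fifth of the variance applies to strain means and is probably somewhat generous, as estimates at newly detected peaks tend to be. The interval will likely hold many genes, which become your candidates for finer mapping.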